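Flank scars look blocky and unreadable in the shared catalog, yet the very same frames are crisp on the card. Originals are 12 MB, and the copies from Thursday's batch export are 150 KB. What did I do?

You almost certainly exported with a size limit or heavy JPEG compression, probably from a leftover web or email preset. Going from 12 MB to 150 KB discards the fine detail that scars depend on. Your originals are fine, so back up the card before anyone formats it.

Compare the pixel dimensions of one copy with its original. If the copy is only around 1,000 pixels wide, resizing was on. If they match, look for a low quality setting or a file size cap. If the settings look right, check whether the software exported from previews because the originals were disconnected.

Export again from the originals, since sharpening won't restore the copies. Use JPEG quality 90 or so, sRGB, and no resizing or file size limit, and expect several MB per frame. If space is tight, crop to the animal instead of shrinking the picture. Keep the filenames so that catalog links survive.

Try one finely scarred animal first, uploading it and viewing it at 100%, because some catalogs compress uploads too. Then save the settings as a catalog preset, replace Thursday's whole batch, and recheck any matches or scar scores made from it.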